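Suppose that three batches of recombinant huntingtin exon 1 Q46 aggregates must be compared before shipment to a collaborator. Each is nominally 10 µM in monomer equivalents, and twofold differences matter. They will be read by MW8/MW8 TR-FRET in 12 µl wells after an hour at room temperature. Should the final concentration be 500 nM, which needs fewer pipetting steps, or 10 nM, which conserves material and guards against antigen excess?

The second option protects against the top of an assay's range without locating the bottom. When the range is narrow, a generous safety dilution can cross it entirely. Unwashed proximity assays can have a high lower limit, probably because they register only antibodies bound side by side, against a background of unbound ones.

Here, wells at 10 nM would probably all read as blank. Good and poor batches would look the same, and all three might be discarded.

Choose 500 nM. MW8/MW8 TR-FRET detects these aggregates from roughly 40 nM upward, across about two log units, and the picomolar performance of this pair is confined to washed electrochemiluminescence. Dilute each batch tenfold in buffer containing albumin and Tween-20. Combine 6 µl with 6 µl of mix containing 2 ng MW8-terbium and 20 ng MW8-d2, twice the amounts for a 6 µl well. Test for antigen excess directly by first titrating one batch twofold from a few micromolar to about 20 nM. Suspect a hook if dilution raises the signal, and keep 500 nM if it lies in the proportional region.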